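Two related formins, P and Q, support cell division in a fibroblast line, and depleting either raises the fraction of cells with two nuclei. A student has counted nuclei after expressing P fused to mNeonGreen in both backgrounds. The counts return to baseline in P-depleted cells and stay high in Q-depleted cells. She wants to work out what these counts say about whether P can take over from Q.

Express untagged P in the Q-depleted cells and count again. The need for this follows from how a rescue arises.

In a simple illustrative model, a construct supplies activity e × t, where e is its expression level and t is the fraction of function left by the tag. Untagged protein has t = 1. Let H be the P activity needed to restore division after P depletion, and K the P activity needed after Q depletion. If P cannot do Q's job at all, K is infinite.

Her self-rescue shows that e × t ≥ H. Her failed cross-rescue shows that e × t < K. Her question is whether e ≥ K, and neither inequality answers it. Whenever H ≤ e × t < K ≤ e, the fusion rescues its own knockdown completely and fails in the other, although native P would rescue both. Using the same assay does not make H equal K.

The procedure follows from these terms.

1. Set t to 1 by making untagged, knockdown-resistant P and Q, with a separate fluorescent marker on each vector.
2. Test both requirements by giving each knockdown marker alone, P, Q or the fusion.
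3. Compare e by immunoblot, since low expression and tag damage both reduce the product.
4. Compare each binucleate fraction with unrescued and control cells, which define failure and full recovery.
5. If untagged P rescues Q depletion, conclude that it substitutes at that e. If it fails despite adequate expression and self-rescue, while Q succeeds, take that as evidence of a Q-specific function.
6. Evaluate the reverse direction and other readouts independently, because their requirements may differ.

The model shows possibility only. Experimental evidence is limited, the mechanism is unsettled, and the two forms often agree. Step 2 reveals whether hers do.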